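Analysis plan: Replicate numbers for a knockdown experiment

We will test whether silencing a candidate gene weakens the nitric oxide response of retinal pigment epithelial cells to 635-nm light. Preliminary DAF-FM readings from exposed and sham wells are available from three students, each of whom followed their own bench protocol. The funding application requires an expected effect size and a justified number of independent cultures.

The preliminary readings will first be separated by the substrate in the exposure buffer. Light can increase the signal with pyruvate, do nothing detectable without fuel and decrease it with succinate. Pooling could therefore cancel real effects, inflate variance and yield a sample size that fits no actual condition. Records lacking a recipe will be excluded.

The main experiment will use Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate. Because evidence for substrate dependence is limited to one line, wavelength and probe, we will pilot this alongside no substrate and any other fuel the students used, with same-plate foil-covered shams for each.

At a fixed reading time, we will tabulate raw fluorescence and 100 × (exposed − sham)/sham. Only pyruvate data will inform power. Provisionally, we expect a rise near 15%, making a halved response a difference, d, of 7.5 percentage points.

For 80% power at two-sided 5% significance, we need approximately n = 7.85 × (s/d)² independent culture pairs, adjusted upward for small samples. Here s is the standard deviation of paired control-minus-knockdown responses. The pilot will include both groups to estimate s and update d.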